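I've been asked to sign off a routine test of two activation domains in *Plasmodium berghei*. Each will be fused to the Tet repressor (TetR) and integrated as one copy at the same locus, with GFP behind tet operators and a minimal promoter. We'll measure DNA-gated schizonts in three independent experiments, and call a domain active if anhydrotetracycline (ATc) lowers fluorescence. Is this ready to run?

My first thought is variable plasmid number, but single-copy integration disposes of that.

What does the negative condition actually lack, though? It has lost the whole protein from the operators, whereas my question concerns one end of it. Anything that comes simply from having material in place will look specific under that comparison. I remember this from marrow cytometry: mast cells bind antibodies regardless of their target, and a tube with those antibodies omitted can't show it. It takes a matched, irrelevant antibody.

For me, the unexamined material is TetR. The analogy only tells me to look, but TetR is known to be capable of driving this kind of reporter in *P. berghei*, by an unknown mechanism. Both domains could pass while contributing nothing, and three repeats would faithfully reproduce the mistake.

So it isn't ready. I need a single-copy TetR-only line with the same locus, promoters and reporter, plus wild type for autofluorescence. A scrambled domain won't substitute, since scrambles can be active. I'll check that TetR levels are comparable, then divide each fusion's untreated mean by the TetR-only mean, after subtracting wild type from both. If the denominator is near zero, I'll use the difference. Unless a fusion significantly exceeds TetR-only, I'll write "no detectable contribution from the domain".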